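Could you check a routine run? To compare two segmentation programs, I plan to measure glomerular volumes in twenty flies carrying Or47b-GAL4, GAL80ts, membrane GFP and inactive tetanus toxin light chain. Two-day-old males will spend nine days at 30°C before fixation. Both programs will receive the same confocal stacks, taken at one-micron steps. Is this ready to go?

Most people would query fixation shrinkage, but sharing the stacks makes that identical for both programs.

What made me pause was the sustained, high expression in the cells you will outline. When a product is harmful, its damage mounts with dose and time, and ends up in the measurement. Active tetanus toxin can do this to olfactory axons, especially in young adults at 30°C, and you could then be ranking programs on how they handle fragments.

That injury requires the toxin's enzymatic activity, however, and your flies carry only the inactive form. There is no reason to age them first or to cool and shorten the induction. Shift them at two days, leave them for nine at 30°C, and image as planned.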